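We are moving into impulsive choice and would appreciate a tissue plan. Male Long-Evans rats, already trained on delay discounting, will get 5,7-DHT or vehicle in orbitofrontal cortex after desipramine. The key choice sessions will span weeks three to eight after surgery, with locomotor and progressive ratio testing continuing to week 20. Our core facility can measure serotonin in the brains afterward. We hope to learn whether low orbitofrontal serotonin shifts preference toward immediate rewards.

Build in separate lesioned and sham animals for tissue collection at weeks three and eight, so that you measure serotonin on both sides of the choice sessions. In male Lister Hooded rats given 2 μg at each of two sites per hemisphere, orbitofrontal serotonin is down by roughly 80% at three weeks but can look normal beyond three months, including in behaviorally impaired rats. The course in Long-Evans rats isn't settled, so treat this as a risk to check. Week 20 tissue alone could make a successful lesion look like a failure.

1. Add a minimum of five lesioned rats and five shams for each of the two collections, making twenty extra animals. Increase that if your facility's measurements vary widely.

2. Operate on them alongside the main group. Keep infusions, anesthetic, analgesic, food restriction and training the same, so that their lesions are representative.

3. Use a random draw to decide which rats are collected as choice testing opens and which as it closes. Collect the remainder at week 20.

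4. On each occasion, assay orbitofrontal cortex from both groups. Don't substitute a lesioned rat's medial prefrontal cortex for sham tissue, since serotonin can go up there.

5. Work out the percentage loss as 100 × (sham mean − lesion mean) / sham mean. Put confidence intervals on each loss and on the changes between dates. A late comparison that misses significance is insufficient evidence of recovery.

These samples tell you how the procedure performed, without certifying any individual tested rat. If the week three loss is small, sort out the lesion before drawing behavioral conclusions. If it has faded by week eight, don't claim sustained depletion across the sessions. If it remains large through week 20, terminal tissue will suffice when you repeat this design. If it is large during testing and clearly smaller afterward, retain the rats with normal final readings and keep the extra collections in your next study.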